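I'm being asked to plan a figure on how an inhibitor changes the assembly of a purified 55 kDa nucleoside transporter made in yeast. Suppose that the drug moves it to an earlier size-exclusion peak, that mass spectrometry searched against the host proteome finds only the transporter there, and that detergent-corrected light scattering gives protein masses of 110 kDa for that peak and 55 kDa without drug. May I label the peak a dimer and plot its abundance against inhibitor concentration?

Yes, I may. What would make me hesitate is an earlier peak of unknown composition. When truncated human VMAT2 is extracted from Pichia with reserpine, some runs large because it has picked up the host's cytochrome c oxidase, and that transporter purifies with no drug in it. Reports from different labs don't fully agree, which is why anyone with such a preparation should examine its contents and occupancy directly.

In my case the composition is part of the evidence. A yeast partner would appear in the host proteome search. A swollen micelle can't explain the mass, because the detergent contribution is removed. That leaves transporter alone, and 110 divided by 55 is two. However the inhibitor brings this about, the species is a dimer, and I can do the ordinary analysis.

1. I'll prepare a series of inhibitor concentrations, including zero, with the same solvent content and incubation time. Protein and detergent concentrations must stay fixed, since either can affect assembly.

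2. I'll inject equal volumes onto the same column, equilibrated each time with the matching inhibitor concentration.

3. I'll subtract the baseline, correct for any absorbance from the compound, and integrate the monomer and dimer peaks. If they overlap, I'll fit them together using the same procedure throughout.

4. I'll calculate the fraction of transporter in dimers as dimer area ÷ (dimer area + monomer area). Protein absorbance counts subunits, so this fraction needs no factor of two.

5. I'll repeat the series with independent preparations and plot the fraction against the concentration of inhibitor supplied, showing the spread.

The legend will give the protein identification and corrected masses as the basis for the assignment. The question concerns assembly, and those measurements answer it without further purification or dosing steps. I'll label the peak "dimer" and go ahead with the titration.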